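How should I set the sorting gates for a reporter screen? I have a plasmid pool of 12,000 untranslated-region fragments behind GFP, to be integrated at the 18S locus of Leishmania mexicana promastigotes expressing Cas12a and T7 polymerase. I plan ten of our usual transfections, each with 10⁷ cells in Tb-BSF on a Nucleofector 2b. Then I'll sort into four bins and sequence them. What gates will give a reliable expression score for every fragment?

Each score rests on the independent transfectants carrying that fragment, and later growth only copies them. Even with Cas12a cutting, your plan gives around five per fragment, which no gates can rescue.

Use the Lonza Basic Parasite Nucleofector kit, roughly 20-fold more efficient than Tb-BSF, and load ten times more cells. Cuvettes = variants × coverage ÷ (cells per cuvette × efficiency), so 500-fold coverage at 1% takes six.

For each, wash 10⁸ cells in Tb-BSF and resuspend in 100 µL of kit reagent. Add 20 µL of heat-sterilized water containing 10 µg each of linearized donor and validated 18S crRNA template. Pulse once with X-001 in the kit's cuvette. Recover in 20–50 mL and select after six hours, maintaining Cas12a selection.

The kit's advantage rests on limited evidence, so pilot one cuvette. Dilute into selective wells before growth, calculate efficiency as −ln(fraction empty) ÷ input cells per well, and adjust the cuvette count. Carry over six million viable transfectants at every passage, check representation by sequencing, and then sort into four equally populated bins.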